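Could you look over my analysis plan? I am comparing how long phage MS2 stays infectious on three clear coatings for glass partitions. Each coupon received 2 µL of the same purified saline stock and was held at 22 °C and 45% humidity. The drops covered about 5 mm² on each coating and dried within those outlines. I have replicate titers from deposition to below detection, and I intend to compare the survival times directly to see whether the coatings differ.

Go ahead with the direct comparison. Identical drops mislead when they spread differently, because virus packed into a smaller wetted area stays detectable longer. Yours put the same dose on about 5 mm² of every coating, so the starting densities already match and the inocula need no adjustment.

Fit log titer against log time for each coating, leaving out time zero and allowing curvature. Report when each fit reaches the same detection limit, with confidence intervals. A clear difference points to an effect of the coatings under your conditions.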